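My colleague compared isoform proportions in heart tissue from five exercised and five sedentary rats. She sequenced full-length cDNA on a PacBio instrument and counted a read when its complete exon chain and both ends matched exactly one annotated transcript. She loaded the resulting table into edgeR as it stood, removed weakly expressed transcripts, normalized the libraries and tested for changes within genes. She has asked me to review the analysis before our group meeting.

Every counted read identifies a single transcript, so her table holds direct tallies. Her choice of input is correct.

Extra preparation is needed when short reads fit several isoforms and software must estimate how to share them out. That uncertainty inflates variance, and dividing each transcript's counts by its resampling overdispersion then helps edgeR, limma and gene-level DEXSeq. Even then, satuRn should get raw estimates because division worsens its rankings, and DRIMSeq gains little. No reads were shared out here, so there is nothing to divide away. The model already estimates the variation between rats.

I would confirm the ordinary steps:

1. Use edgeR 4.6 or later with limma 3.64 or later, and call diffSplice in place of the older diffSpliceDGE.
2. Build a DGEList from the unaltered counts, with a gene identifier for each transcript.
3. Create `design <- model.matrix(~ group)`, with sedentary rats as the reference.
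4. Apply filterByExpr, followed by normLibSizes.
5. Fit the model with `fit <- glmQLFit(y, design)`.
6. Run `diffSplice(fit, coef = 2, geneid = "GeneID")`, which compares each transcript's log-fold-change with those of the others in its gene.
7. Rank transcripts with topSplice's t-tests. For genes, Simes P-values favor one standout isoform, while F-tests favor changes in several.

I see no reason to move to satuRn, which tends to find little with five animals per group. However, the evidence favoring diffSplice comes from its developers' short-read simulations, and findings elsewhere are mixed. She should therefore confirm that her t-test and F-test P-value histograms are level apart from a peak near zero, and that biological coefficient of variation follows a smooth trend with abundance. If those plots look sound, she can present the analysis as it is.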